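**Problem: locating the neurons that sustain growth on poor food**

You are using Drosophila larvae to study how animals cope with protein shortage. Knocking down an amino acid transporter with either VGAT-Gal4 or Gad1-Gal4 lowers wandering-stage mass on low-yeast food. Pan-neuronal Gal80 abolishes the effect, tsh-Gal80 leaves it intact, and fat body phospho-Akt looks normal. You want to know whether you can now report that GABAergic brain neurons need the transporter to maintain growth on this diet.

The detail to notice is that one of your drivers, VGAT-Gal4, labels the larval insulin-producing cells (IPCs), seven growth-regulating neurons in each brain hemisphere. Gad1-Gal4 does not. The common versions of these lines have different patterns, each only partly GABA-positive, so your two crosses could be light for different reasons.

Your controls leave this open. IPCs are brain neurons, so their effects should disappear with pan-neuronal Gal80 and survive tsh-Gal80, which acts in the nerve cord. Normal phospho-Akt cannot clear them either, because they appear able to affect size independently of insulin-like peptides.

**Remedy**

Keep the diet constant and weigh each sex separately.

1. Cross both drivers to a reporter and stain for Ilp2 and GABA, including the age at which the larvae first fall behind.
2. Run an Ilp2-Gal4 knockdown beside the original crosses. Light larvae implicate IPCs, although this line also weakly labels some nerve cord neurons.
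3. Combine VGAT-Gal4 and UAS-RNAi with Ilp2-LexA and LexAop-Gal80 to block knockdown in IPCs. Do likewise for any other driver that labels them. Compare each knockdown with matched controls, with and without the block. Full recovery implicates IPCs, partial recovery suggests several sites, and no recovery points elsewhere.
4. Confirm that IPCs regain the transporter or lose the reporter. Allow for incomplete protection in roughly a fifth of larvae, which can imitate a second site.
5. If Ilp2-Gal4 and Gad1-Gal4 each give partial effects, combine them. A larger deficit approaching that of pan-neuronal knockdown supports additive contributions.

**Reporting**

The functional evidence for this concern rests on one gene, and subtraction from VGAT-Gal4 is an extension of its use with Ilp2-Gal4, so let your own crosses decide. Write "required in Gad1-Gal4-expressing cells" until an intersection validated by GABA staining identifies the GABA-positive subset as responsible.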